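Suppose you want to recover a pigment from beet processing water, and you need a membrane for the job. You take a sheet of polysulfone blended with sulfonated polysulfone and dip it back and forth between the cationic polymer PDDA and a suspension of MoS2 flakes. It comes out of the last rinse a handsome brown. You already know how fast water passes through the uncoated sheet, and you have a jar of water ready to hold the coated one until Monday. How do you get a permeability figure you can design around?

Give that membrane ten minutes at 60 °C before it goes anywhere near the jar. I know your instinct is to keep it wet, since drying restacks MoS2 and collapses pores. But opposite charges may not be enough to anchor a fresh coating. By Monday, part of it could be floating, and you would be designing around the flow through bald patches. A short spell of warmth helps it stay put, perhaps by improving contact with the support.

Here is the whole procedure. If you can, replace the free PDDA with a nanosheet polycation, such as PDDA-functionalized reduced graphene oxide, about the size of your MoS2 flakes. Free polymer seems to leave clumps that restack and loose regions that swell in salt. Make up both baths at 0.5 g/L and pH 7, dip for about fifteen minutes per layer, and rinse every time. Aim for nine bilayers, because peeling starts beyond about twelve. Then come the ten minutes in the oven, and then the jar. Do set a timer! If you dehydrate the support, you lose its permeability.

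What will you pay? With free PDDA, reckon on some forty percent of your water flow. With nanosheets, it is nearer twenty, essentially all due to the support.

Now, the case for better adhesion rests on looking at one kind of support after one heat treatment, so check yours. Soak heated and unheated pieces and watch for shed film. Divide permeate volume by area, time and pressure to get permeability, for coated and bare pieces, both heated and unheated. If the coated sheet loses more than the bare one, suspect restacking, and settle on the gentlest treatment that holds the film. Finally, measure steady-state rejection of polyethylene glycol before and after storage. Fast flow alone cannot tell you the coating is still there.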